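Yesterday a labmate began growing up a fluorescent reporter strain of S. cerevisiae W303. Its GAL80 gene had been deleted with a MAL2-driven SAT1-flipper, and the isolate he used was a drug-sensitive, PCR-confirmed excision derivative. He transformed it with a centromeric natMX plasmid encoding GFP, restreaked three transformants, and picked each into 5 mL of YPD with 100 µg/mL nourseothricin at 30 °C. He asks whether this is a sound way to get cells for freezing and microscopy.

His approach is sound. Nourseothricin broth becomes a problem when S. cerevisiae still has an integrated SAT1-flipper with the Candida albicans MAL2 promoter driving FLP. Those cells grow poorly in selective liquid and are better expanded on YPD plates with 10 or 75 µg/mL of the drug. His host, however, had already lost that cassette, as its drug sensitivity and PCR result show. Its resistance now comes from an ordinary natMX plasmid, for which selective broth is standard.

He can carry on in the usual way.

1. Shake the three cultures at 30 °C until they are well grown, which normally takes one night. Keep the drug in, since centromeric plasmids are occasionally lost during division.
2. Inoculate the untransformed host into a tube of the same medium, if he has not already done so. It should fail to grow, confirming that this batch of medium is selective.
3. Mix 700 µL of each transformant culture with 300 µL of sterile 50% glycerol, giving 15% glycerol. Label the vials with host, plasmid and clone number, and store them at −80 °C.
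4. Dilute some of the remaining culture into fresh selective YPD to an OD600 of about 0.1 to 0.2, and grow it for a few hours to mid-log phase. Grow the host without the drug alongside, as a control for autofluorescence.
5. Pellet the cells gently, then wash and resuspend them in synthetic medium, because YPD gives a high fluorescent background. Image the three clones and the host at identical settings, under conditions in which the reporter is expressed.
6. When more cells are needed, streak a frozen stock on selective agar and start another selective overnight from a single colony.

The earlier use of a flipper gives him no reason to harvest from plates or to lower the drug concentration.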